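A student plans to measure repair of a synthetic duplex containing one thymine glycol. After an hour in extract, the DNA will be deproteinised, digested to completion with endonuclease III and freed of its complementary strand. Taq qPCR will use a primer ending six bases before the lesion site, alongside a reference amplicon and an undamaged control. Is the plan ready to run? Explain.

The design asks a polymerase to halt at damage. Such designs overstate repair whenever the enzyme occasionally carries on, because the resulting copies amplify normally. With intact thymine glycol, this makes unrepaired DNA look about 6% repaired, and a primer ending one nucleotide past the lesion discriminates better.

Reading through, however, requires a continuous template. Endonuclease III removes thymine glycol and cuts the backbone, so after complete digestion every unrepaired strand is severed between the primer sites. Extension runs off the broken end, and no complementary strand remains to supply the missing sequence.

The plan is therefore ready, with the primer where it is. The student should subtract the reference Ct from the test Ct, subtract the corresponding difference for the undamaged control, and report the repaired fraction as 2^(−ΔΔCt).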